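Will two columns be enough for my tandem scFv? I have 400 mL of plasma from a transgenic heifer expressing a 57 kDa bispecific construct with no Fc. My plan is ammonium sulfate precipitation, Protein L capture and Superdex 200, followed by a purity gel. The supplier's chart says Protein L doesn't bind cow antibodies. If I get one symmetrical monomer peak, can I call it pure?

Best answer: Add Protein G between your two columns and keep the flow-through. Whatever the chart says, your Protein L eluate will contain bovine IgG, albumin–product complexes and bovine kappa chain.

Neutralize it and exchange into PBS, pH 7.2, before loading. Protein G holds most of the IgG, more than Protein A does, while your Fc-free scFv passes. Superdex 200 then gives monomer with little albumin.

A kappa-chain species, about 50 kDa on nonreducing gels, stays with that monomer however symmetrical the peak. Run all three columns and describe the result as monomer containing some bovine kappa chain.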